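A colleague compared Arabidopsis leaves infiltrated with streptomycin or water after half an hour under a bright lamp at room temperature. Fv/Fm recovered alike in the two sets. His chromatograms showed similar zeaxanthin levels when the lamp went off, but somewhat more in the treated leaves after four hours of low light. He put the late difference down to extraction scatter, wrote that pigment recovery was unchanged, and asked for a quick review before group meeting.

The customary reasoning is that streptomycin can reach a nuclear-encoded epoxidase only by worsening photoinhibition, so equal Fv/Fm makes any pigment gap noise. The flaw is that the drug can slow epoxidation even when fluorescence shows no additional damage. A common peak followed by lingering zeaxanthin is just what that would produce.

He should reanalyse the pigments on their own merits. For every leaf, he should convert zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) into a de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). This ratio also cancels differences in overall extraction yield. He should then compare the declines between treatments, with confidence intervals. A real gap may be only around ten percentage points, and the effect has had little independent confirmation, so his present variance should set the size of a repeat.

If the gap holds, he can report slower epoxidation despite comparable Fv/Fm. To check for direct inhibition, he can follow epoxidation in thylakoids from preilluminated leaves with and without streptomycin, where no difference is expected. He may suggest that the enzyme responds to blocked photosystem II repair, provided he labels that explanation unproven.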